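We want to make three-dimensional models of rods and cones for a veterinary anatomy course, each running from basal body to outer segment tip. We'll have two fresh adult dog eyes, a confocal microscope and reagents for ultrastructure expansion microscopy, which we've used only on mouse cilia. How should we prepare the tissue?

Best answer: A model of a whole structure needs its weakest part to survive. Preparations developed around a tough component may leave softer ones unsupported, and these can warp when the sample is enlarged.

For you, the weak part is the outer segment. The mouse fixation, 15 minutes in 4% paraformaldehyde (PFA), gives normal dog cilia but broken, swollen outer segments, probably because their layered membranes need more stabilization. Your students would learn those bulges as anatomy.

Remove the cornea, lens and vitreous, then fix in 4% PFA for 3 hours and 2% PFA for 24 hours. This keeps outer segments in better shape without detectably restricting expansion or displacing ciliary proteins. Use unfrozen 5 mm punches, and denature the gels for 90 minutes at 95°C. Stain for tubulin, rhodopsin and cone arrestin, and check outlines against an unexpanded section before modelling.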